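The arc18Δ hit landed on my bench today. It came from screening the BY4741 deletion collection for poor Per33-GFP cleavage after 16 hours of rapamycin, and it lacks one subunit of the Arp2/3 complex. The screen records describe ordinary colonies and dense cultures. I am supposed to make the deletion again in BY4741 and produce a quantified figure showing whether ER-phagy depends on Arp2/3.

The key step is to design the figure around brief Arp2/3 inhibition and a three-hour readout. A strain missing part of that complex ought to struggle, so those dense cultures make me suspect a suppressor selected during passage. Remaking it in BY4741 will not bring the suppressor along. I expect a sick strain, and severe actin-patch defects leave too many cells dead after overnight rapamycin for cleavage to mean anything. Growing more would just give me more of the same mixture.

I will treat wild-type cells carrying tagged Atg11 and Atg40 with 250 µM CK-666 or vehicle for 90 minutes, and confirm inhibition by checking that endocytic patches stall. Then I will add 200 ng/mL rapamycin and image at zero and three hours. My score is 100 times the number of Atg11 puncta with Atg40, divided by all Atg11 puncta. Vehicle should give about a threefold increase, and a smaller one would indicate a defect. I must not extend this to the next morning, because the inhibitor also makes long treatment unusable.

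I will still make a few knockouts and spot them next to the collection copy and BY4741 at 25 and 37 °C. If mine alone are temperature sensitive, I will treat the collection copy as probably suppressed. Before any large cultures, I will also stain for death at three and 16 hours. I am extrapolating to arc18Δ from other patch defects, so if it stays viable, the standard blot can go in.

Colocalization covers only an early event. For degradation, I will assay myo5Δ at 16 hours and report free GFP/(free GFP + Per33-GFP), normalized to wild type. Finally, GFP-Atg8 cleavage under each condition will tell me whether bulk autophagy still works and the defect is selective.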